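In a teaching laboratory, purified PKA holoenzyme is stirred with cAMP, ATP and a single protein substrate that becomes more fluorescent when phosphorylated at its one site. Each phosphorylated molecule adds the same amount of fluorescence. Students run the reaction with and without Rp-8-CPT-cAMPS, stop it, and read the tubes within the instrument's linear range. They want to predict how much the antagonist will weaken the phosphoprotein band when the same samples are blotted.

Let P be the amount of substrate phosphorylated above basal. A linear blot gives an increase B = aP, and fluorescence gives F = bP, where a and b are constants. In cells, a response driven by a small, saturated PKA pool can hold steady while total phosphorylation falls, which breaks that proportionality. These tubes contain one substrate, and both signals count the same molecules. The constants therefore cancel, giving B(inhibited)/B(control) = F(inhibited)/F(control). Students should predict the band directly from fluorescence, expecting the same fractional loss in each.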